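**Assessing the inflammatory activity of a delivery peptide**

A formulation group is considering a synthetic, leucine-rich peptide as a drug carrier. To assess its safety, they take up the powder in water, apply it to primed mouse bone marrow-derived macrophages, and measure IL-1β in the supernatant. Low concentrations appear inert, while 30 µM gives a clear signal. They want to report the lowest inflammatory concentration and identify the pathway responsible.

Macrophages respond to the physical form of a material as well as to its chemistry. A hydrophobic peptide in water may persist as particles several micrometres across. The dissolved dose is then below the nominal dose, while engulfed particles can activate NLRP3 in their own right. Both the threshold and the pathway may therefore be misread.

Begin by calculating mean hydropathy (GRAVY). A strongly positive value warns of poor solubility. The most important step is then to dissolve dry powder directly in neat DMSO, because mixing, heating or adding DMSO later may not rescue an aqueous suspension. For 1 mM, the volume in µL is 1,000,000 × net peptide mass in mg ÷ molecular weight.

Prepare a DMSO series at 100 times the final concentrations. Dilute each 1:50 in serum-free medium and transfer 50 µL onto cells in 50 µL. Include 1% DMSO controls and verify tolerance. Expose primed cells to roughly 0.1–10 µM for three hours, measuring IL-1β and LDH. Work on the ascending part of the curve, since cytotoxicity may depress IL-1β at higher doses.

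Examine the dilutions at 200× alongside vehicle and a soluble peptide. Microparticles should be absent, though nanoparticles may remain unseen. Spin 100 µL of each stock at 100 × g for five minutes, collect the upper 80 µL, and bring the remainder to 100 µL with the same solvent. Assay equal volumes of both fractions and unspun stock. Activity that shifts into the lower fraction is particle-associated.

Finally, pretreat for one hour with 2 µM MCC950, using nigericin as a positive control, and confirm mature 17-kDa IL-1β by immunoblot. NLRP3 dependence seen only with particulate material suggests a preparation artefact.

This approach rests on inhibitor work with candidalysin in one human cell line, and findings elsewhere are inconsistent. Establish doses and pathway afresh by comparing both solvents in the mouse cells.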